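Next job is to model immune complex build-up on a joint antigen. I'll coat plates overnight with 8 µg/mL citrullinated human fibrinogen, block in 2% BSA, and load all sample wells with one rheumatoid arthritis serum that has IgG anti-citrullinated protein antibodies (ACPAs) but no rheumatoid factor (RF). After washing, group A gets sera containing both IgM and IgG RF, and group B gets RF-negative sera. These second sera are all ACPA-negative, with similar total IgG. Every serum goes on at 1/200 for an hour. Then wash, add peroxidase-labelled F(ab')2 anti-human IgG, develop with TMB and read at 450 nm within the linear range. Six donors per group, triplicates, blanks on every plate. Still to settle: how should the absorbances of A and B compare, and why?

Every sample well begins with the same layer of IgG ACPA on citrullinated fibrinogen, so both groups will have a substantial baseline signal. Group B sera have neither ACPA nor RF, and nearly all their IgG should wash away. In group A, IgG RF can bind the clustered Fc regions and add detectable IgG. IgM RF also binds and may retain further IgG complexes through its spare sites, although a gamma-specific conjugate will not detect the IgM itself.

Any extra signal could therefore arise without RF recognising fibrinogen at all. That would undermine a claim of direct antigen binding, but attachment to ACPA is exactly the immune complex build-up being modelled. Wells lacking the first serum would confirm that dependence.

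A competing effect is that bulky IgM RF could hide ACPA epitopes from the conjugate. To reverse the result, it would have to conceal more signal than the recruited IgG supplies. That is more plausible with IgM-only RF or a monoclonal detector directed near the RF site. Here IgG RF is present, and a typical polyclonal conjugate recognises many epitopes, so masking is more likely to trim the increase.

Group A should give higher mean absorbance than group B, because RF builds additional IgG onto the antigen-bound ACPA, while B stays near the ACPA-only level. The F(ab')2 conjugate has no Fc for RF to capture, so that artefact will not explain the increase. Its size will vary between donors with RF level and avidity.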